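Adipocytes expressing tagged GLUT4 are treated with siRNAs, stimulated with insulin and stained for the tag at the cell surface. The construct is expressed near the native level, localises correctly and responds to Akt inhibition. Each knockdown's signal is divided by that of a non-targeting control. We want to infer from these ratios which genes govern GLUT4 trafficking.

Ratios near one are usually read as negatives, but this assumes, untested, that the reporter follows native GLUT4 after depletion. Write reporter ratio = a + b × native ratio. If b is small, real effects sink into noise, and rescaling cannot recover them. Estimate b by knocking down about ten regulators in reporter and parental cells. Repeat the fit for endogenous transferrin receptor, whose slope near one would make poor transfection an unlikely explanation. Require b near one with replicate-sized scatter, and retest negatives in parental cells. Evidence for such blunting comes from one construct.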